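A procedure can generate species that get mistaken for the material under study.

When PCR amplifies two splice isoforms together, long and short strands can pair into looped hybrids. These run slowly on a gel and resemble additional isoforms, although the cells never made any such transcripts.

When venom phospholipase trims a radiolabeled lipid, some product can also lose its labeled phosphate, probably to a contaminating enzyme. The invisible by-product stays in the extract, which passes as pure. Both procedures do more than assumed.

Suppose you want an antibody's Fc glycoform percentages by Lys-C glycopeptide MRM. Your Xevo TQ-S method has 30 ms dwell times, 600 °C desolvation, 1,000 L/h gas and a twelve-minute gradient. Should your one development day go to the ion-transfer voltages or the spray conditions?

The pattern matches, although the chemistry differs.

| Step | New form | Misreading |
|---|---|---|
| PCR | Hybrid | Extra isoforms |
| Digestion | Phosphate-free lipid | Inflated purity |
| Heated electrospray | Truncated glycopeptide | Too little sialylation |

The analogies can't identify the responsible setting. On this instrument, desolvation temperature, gas flow and, less so, capillary voltage can govern fragmentation, while a cone ramp stays misleadingly flat.

Spend the day on the spray. Using a pure sialylated glycopeptide, record parent area P and area D for loss of one sialic acid. Vary those three settings jointly around 400 °C, 400 L/h and 3 kV, seeking minimal D/(D + P) with adequate P.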